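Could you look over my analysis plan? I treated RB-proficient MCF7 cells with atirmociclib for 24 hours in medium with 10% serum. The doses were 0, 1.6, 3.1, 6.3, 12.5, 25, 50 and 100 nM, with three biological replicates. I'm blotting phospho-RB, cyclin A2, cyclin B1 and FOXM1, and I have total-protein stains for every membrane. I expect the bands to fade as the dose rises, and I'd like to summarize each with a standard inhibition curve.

Your expectation is sound. These markers can climb again when a CDK4 inhibitor is dosed high enough to reach CDK1 or CDK2 and cells collect in G2/M. For atirmociclib, that is a concern at a few micromolar. Your series ends at 100 nM, below the biochemical Ki for either kinase even before cellular ATP and serum binding are considered, so go ahead with the usual analysis.

1. Quantify exposures within the linear range. Normalize each band to total protein, then to the vehicle lane from the same replicate.

2. Fit a decreasing curve, y = bottom + (top − bottom)/(1 + (dose/IC50)^h), where h is the Hill slope.

3. Fit each protein separately, since RB phosphorylation and protein abundance need not fall by the same amount.

4. Report each midpoint with its confidence interval. If a curve is still descending at 100 nM, its floor is poorly defined, so give the percentage reduction at that dose instead.

You can read steadily fading bands alongside reduced phospho-RB as the expected response to CDK4 inhibition.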